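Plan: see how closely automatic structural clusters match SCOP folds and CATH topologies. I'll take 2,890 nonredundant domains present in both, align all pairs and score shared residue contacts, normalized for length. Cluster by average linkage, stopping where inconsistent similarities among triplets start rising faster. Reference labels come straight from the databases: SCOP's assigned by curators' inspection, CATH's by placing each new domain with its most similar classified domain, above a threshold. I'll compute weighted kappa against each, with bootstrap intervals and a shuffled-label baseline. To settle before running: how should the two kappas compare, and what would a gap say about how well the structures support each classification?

CATH's assignment rule is essentially single linkage: a domain joins a group if it is close enough to one existing member. This allows chains whose ends have little in common. Average linkage requires similarity to the group as a whole, which is probably closer to what SCOP's curators do when they judge a domain against a fold's common core. My merging rule therefore resembles one reference more than the other before any structures are compared.

This would matter little if folds were compact and well separated, because both rules would recover the same groups. But some heavily populated regions, such as the Rossmann-like α/β domains and β sandwiches, contain many intermediates. Average linkage will tend to split the broad topologies that chaining holds together. Large groups also supply most of the same-group pairs, so a few such splits can move kappa considerably. Neither bootstrapping nor shuffling labels addresses this, since both leave the merging rule unchanged.

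I expect both kappas to exceed chance, with SCOP's probably higher, but that gap would not establish that the structures support SCOP better. I will cluster the same similarity matrix by single linkage too, and compare kappas across thresholds and at matched cluster counts. If CATH catches up or leads under single linkage, the gap reflects the construction rule. Only a ranking that survives these changes would suggest that one classification better fits this measure of structural similarity.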